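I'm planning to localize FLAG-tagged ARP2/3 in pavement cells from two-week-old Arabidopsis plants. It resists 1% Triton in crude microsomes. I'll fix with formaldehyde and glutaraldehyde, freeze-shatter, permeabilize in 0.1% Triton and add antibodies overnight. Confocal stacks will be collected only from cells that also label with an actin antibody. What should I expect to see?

Most people would worry about antibodies crossing the wall, but choosing actin-labelled cells takes care of that. I'm more concerned by how long your target must hang on while solutions are changed around it. Weakly retained components drain away under those conditions, leaving a preparation that seems complete. When a kinase bound to its substrate is washed on beads, for instance, the proteins stay together but bound ADP is probably lost, making the regulators of its release look dispensable.

In your cells, actin would be the reassuring survivor and ARP2/3 the unnoticed loss. You may get good filaments with little or no FLAG signal, and mistake that for low abundance. I can't say how much would go, because the evidence is only qualitative.

Triton resistance in microsomes doesn't predict retention in aldehyde-fixed leaves, so anchor the complex with the crosslinker MBS. Dilute it from dry DMSO just before use into PIPES–EGTA–magnesium buffer with 0.05% Triton, avoiding Tris, glycine and thiols. Use 400 µM for 20 minutes without aldehydes, then 200 µM for an hour with 2% formaldehyde and 0.5% glutaraldehyde. Don't count on saponin to replace this. Continue with your 0.1% Triton, and look for patchy granular staining, brighter puncta and a nuclear pool, using untagged plants to judge background.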